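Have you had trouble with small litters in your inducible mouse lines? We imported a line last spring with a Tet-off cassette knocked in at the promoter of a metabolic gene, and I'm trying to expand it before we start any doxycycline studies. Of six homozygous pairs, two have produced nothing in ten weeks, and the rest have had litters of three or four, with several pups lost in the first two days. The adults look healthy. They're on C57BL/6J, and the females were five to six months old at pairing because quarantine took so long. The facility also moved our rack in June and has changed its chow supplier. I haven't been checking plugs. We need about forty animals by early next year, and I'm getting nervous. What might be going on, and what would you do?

The likeliest problem is the age of your females. C57BL/6J females first mated at five to six months often breed poorly, and first litters are commonly lost. Next is the allele itself, since a Tet-off knock-in can alter expression without doxycycline and affect fertility, lactation or newborn survival. The move and chow may contribute.

I would do the following in parallel:

1. Set up six to eight trios with females aged seven to ten weeks. Use young carriers if you have them, or buy C57BL/6J females for your homozygous males. The latter route takes two generations and about four months to yield weaned homozygotes, so start now and keep your productive pairs going.
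2. Check plugs each morning for two weeks and weigh plugged females. No plugs with young partners points to the male, so replace him. A gain of about 2 g by day ten suggests pregnancy.
3. Confirm that the chow is a breeder diet without doxycycline, and ask whether neighboring colonies have declined since June. If so, request a quieter rack position.
4. Provide nesting material and avoid cage changes from just before birth until about day five. Look for milk spots, and foster unfed pups to a dam with a litter of similar age.
5. Cross the heterozygous daughters to homozygous males and genotype all pups, including dead ones. Half should be homozygous. A clear shortfall implicates pup genotype, while poor results confined to young homozygous dams suggest a maternal effect. In either case, keep using heterozygous mothers and measure the gene's expression against wild type, although a normal level would not clear the allele. Plan for matched wild-type mice in the doxycycline studies too, since comparing homozygotes on and off the drug would miss any defect they already have.

At six pups a litter, that cross needs about fourteen litters for forty homozygotes, so plan for eighteen, or double that for a single sex. If the timing is too tight, or young females are not pregnant within a month, ask your transgenic core about IVF and freeze sperm at the same time.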